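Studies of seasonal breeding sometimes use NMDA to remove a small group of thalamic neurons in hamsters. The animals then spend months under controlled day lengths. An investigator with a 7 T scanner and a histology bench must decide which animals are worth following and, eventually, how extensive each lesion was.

Selection and measurement require separate tools. For selection, acquire T2-weighted images one hour after infusion. In rats, hyperintensity is then sharp and maximal, but minimal after vehicle or failed infusions. It spans roughly five times the final lesion and cannot supply its size.

For measurement, immunostain evenly spaced sections for NeuN and multiply their combined neuron-free area by the interval. Cresyl violet labels glia too, revealing only about half the loss at low magnification, and less after prolonged survival.

Because reports are inconsistent, calibrate scan timing and thresholds against hamster histology before excluding animals.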